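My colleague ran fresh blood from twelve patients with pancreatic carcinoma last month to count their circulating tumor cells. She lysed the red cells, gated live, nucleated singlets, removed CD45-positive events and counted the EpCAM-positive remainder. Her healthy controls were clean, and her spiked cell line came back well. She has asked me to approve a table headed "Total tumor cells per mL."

Her table may undercount, because real tumor cells can carry CD45, possibly from leukocyte vesicles. Ordinary spikes lack it and conceal the loss. On fresh draws, she should pool CD3, CD14, CD16, CD19, CD20 and CD56 to mark leukocytes, then keep lineage-negative, EpCAM-positive cells, using CD45 only to subdivide them. Tumor cells can also carry CD16, CD3 or CD14, so lineage-positive, EpCAM-positive events need separate collection, imaging and ideally copy-number profiling. She should add those verified to both lineage-negative subsets and divide by volume. Purity remains uncertain, so each subset needs its own healthy-blood background.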